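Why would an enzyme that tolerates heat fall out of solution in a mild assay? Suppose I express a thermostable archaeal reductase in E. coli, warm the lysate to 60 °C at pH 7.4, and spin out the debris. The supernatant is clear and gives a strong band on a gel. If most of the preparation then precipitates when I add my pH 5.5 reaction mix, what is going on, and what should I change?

The drop in pH is the telling detail, because surviving heat at neutrality does not guarantee solubility in acid. This happens with Sulfolobus acidocaldarius geranylgeranyl reductase, though the evidence is a passing observation and the cause is unknown. Heat might damage the enzyme, or host material might precipitate. For that reductase, unheated metal-affinity purification gives soluble, active enzyme. For another, hold aliquots at both pH values under assay conditions, spin, and run supernatants and pellets on a gel. Keep heating if the acidified enzyme stays soluble and active. If it pellets only in acid, try unheated affinity purification first.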